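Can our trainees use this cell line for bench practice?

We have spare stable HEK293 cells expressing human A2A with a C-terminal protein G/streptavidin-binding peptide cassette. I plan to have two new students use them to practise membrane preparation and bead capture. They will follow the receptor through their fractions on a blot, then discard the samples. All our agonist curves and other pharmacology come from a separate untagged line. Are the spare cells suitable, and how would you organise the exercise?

Have the students save a sample of every fraction, because tracing where the receptor goes is what will improve their technique. Your spare cells are suitable for that.

This construct causes difficulty when someone draws conclusions about signalling from it. In stable HEK293 lines, A2A with that cassette on its tail needs roughly 20 to 30 times more agonist for a half-maximal cAMP response than the N-terminal version, even though it binds antagonist tightly and reaches a comparable maximum. For signalling work with tagged A2A, you would choose the N-terminus. However, your pharmacology comes from untagged receptor, and the practice samples end up in the bin. Nothing you conclude depends on the tagged receptor's agonist potency.

I would run the exercise in the ordinary way.

1. Grow plenty of cells, so that each student has enough material to see bands after handling losses.

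2. Harvest and homogenise them in your usual cold buffer with protease inhibitors. Set aside some homogenate.

3. Remove nuclei and unbroken cells with a slow spin, then pellet the membranes at high speed. Keep samples of the supernatant and the resuspended membranes.

4. Solubilise the membranes using your standard detergent conditions and spin out insoluble material. Save some of the cleared extract as the input.

5. Incubate the extract with IgG beads, which bind the protein G domains. Collect the unbound material and the washes.

6. Elute according to your lab protocol and blot all the fractions together. Record what proportion of each was loaded, so that the bands can be compared fairly.

7. Ask each student to identify the step where most receptor was lost and repeat it.

The exercise calls for no new construct and no extra cAMP assays. Thaw the cells you have and let the students begin.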